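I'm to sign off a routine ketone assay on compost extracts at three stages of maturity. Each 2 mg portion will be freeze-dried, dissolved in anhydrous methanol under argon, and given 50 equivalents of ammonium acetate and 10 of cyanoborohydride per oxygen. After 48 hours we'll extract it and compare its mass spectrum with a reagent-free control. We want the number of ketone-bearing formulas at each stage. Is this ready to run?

Most people would worry that compost's native nitrogen could pass for label, but the reagent-free controls account for that background.

What bothers me is the single heavy treatment with nothing milder beside it. Responses often climb and then drop as the stimulus grows, and one point can't tell me which slope I'm on. Some bacteria seem immune to ultraviolet mutagenesis at a high dose yet mutate readily at a low one, probably because heavy exposure kills the would-be mutants.

My equivalent of that exposure is the reagent load. If it suppresses labeling, I'll miss formulas and might call a stage ketone-poor, with every replicate agreeing.

So it isn't ready. In river organic matter, 50/10 yields only about half the nitrogen-containing signal of 10/2, and looks much like an underdose. Nobody knows why, and I can only suspect the same of compost. I'll first run each stage in duplicate at 2/0.4, 10/2 and 50/10, keeping the controls, and look for the dose where nitrogen-containing signal and extracted nitrogen both peak. If conversion is still low there, I'll try 168 hours and measure the cost in carbon recovery.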